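In pull-downs on streptavidin-agarose, recombinant fibroblast growth factor 1 (FGF1) binds strongly to the beads themselves. FGF1 is an obvious ligand for comparing variants of its receptor, FGFR1, but denaturing elution releases bead-bound and receptor-bound ligand together. The background inflates apparent binding and can make a non-binding mutant appear to bind. Why FGF1 sticks is unknown.

Check before comparing variants. Incubate FGF1 and its relative FGF2 separately with empty resin, using your planned dose and washes. Blot the eluates beside known fractions of input and matching pull-downs with wild-type receptor.

- If empty resin retains far less FGF1 than receptor beads do, use FGF1.
- If only FGF1 sticks, use FGF2 where it answers your question. It does not measure FGF1 binding.
- If both stick, or FGF1 sticks and is essential, first try different blocking, washes or supports, then retest.

This FGF2 recipe works for FGFR1 carrying a streptavidin-binding peptide tag in human U2OS cell lysate, although it isn't established as the best one:

1. Lyse cells in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40, with 1 mM PMSF and a protease inhibitor cocktail. Sonicate briefly and clarify.
2. Capture the receptor on resin for one hour at 4°C. Wash with lysis buffer, then phosphate-buffered saline (PBS).
3. Add 5 µg FGF2 per sample for one hour at 4°C. Treat an equal volume of empty resin identically.
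4. Wash with lysis buffer containing 0.3% Nonidet P-40, then PBS.
5. Elute in Laemmli buffer and blot for FGF2 and FGFR1.

Subtract the empty-resin signal and divide by captured receptor. To exclude binding to other captured material, include beads exposed to lysate lacking tagged receptor. Titrate the ligand downward before claiming equal affinity, because saturation hides differences.

Whether sticking extends to other FGFs, other vendors' beads, NeutrAvidin, Strep-Tactin or other agarose resins isn't established, so run the empty-resin control there too. Sticking does not rule out every FGF1 comparison on streptavidin-agarose. In U2OS lysates, mass spectrometry still detects much more of the cells' own FGF1 with wild-type than with glycosylation-free FGFR1.

Keep using FGF1 for cell stimulation and uptake imaging, which involve no beads, and keep using the resin simply to capture tagged receptor. When you add ligand to beads, choose one whose empty-resin signal is far below its signal with receptor.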